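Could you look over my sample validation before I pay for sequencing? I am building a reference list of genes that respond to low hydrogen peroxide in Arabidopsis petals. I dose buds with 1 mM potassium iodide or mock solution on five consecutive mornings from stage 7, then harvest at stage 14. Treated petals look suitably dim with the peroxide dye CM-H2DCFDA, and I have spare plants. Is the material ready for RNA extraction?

Stain for superoxide first. On that schedule, potassium iodide (KI) can leave petals with more superoxide signal than mock, apparently because H2O2 normally restrains its accumulation. Your peroxide stain cannot reveal this, so your list could include genes responding to extra superoxide.

Prepare mock, KI and 5 mM n-propyl gallate groups, reserving fresh sibling petals from each harvest. Stain half with CM-H2DCFDA as before. Give the others 30 minutes in 40 µM dihydroethidium (DHE) in 50 mM phosphate buffer, pH 7.4, then excite at 514 nm and collect 520–600 nm. Expect KI petals to be brightest, so choose the DHE gain on them and keep it throughout.

Measure the central adaxial blade and divide each background-corrected treatment mean by its mock mean. Propyl gallate scavenges superoxide and should give a DHE ratio below one. Check the KI ratio carefully, since labs disagree and roots that overproduce reactive oxygen species can respond in the opposite direction. If it exceeds one, report both changes and call your genes KI-responsive, because H2O2 loss alone may not explain them.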